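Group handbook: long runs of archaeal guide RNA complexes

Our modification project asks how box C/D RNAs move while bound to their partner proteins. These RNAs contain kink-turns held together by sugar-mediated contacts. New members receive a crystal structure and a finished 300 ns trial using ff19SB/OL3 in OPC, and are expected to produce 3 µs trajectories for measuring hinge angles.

Most people simply extend the stable trial, but OPC can disrupt intricate folds and interfaces after 500 ns.

1. Run equally long ff14SB/OL3 replicas in SPC/E alongside it, because evidence is sparse and each system needs checking.
2. Plot kink-turn and protein-RNA contacts throughout, since early stability guarantees nothing.
3. Inspect any new hinge motion before measuring it, as it may be breakage.
4. Keep production in fixed-charge water. Switching to polarizable O3P can disorder an ff19SB protein within hundreds of nanoseconds, beginning at loops, termini and metal sites.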